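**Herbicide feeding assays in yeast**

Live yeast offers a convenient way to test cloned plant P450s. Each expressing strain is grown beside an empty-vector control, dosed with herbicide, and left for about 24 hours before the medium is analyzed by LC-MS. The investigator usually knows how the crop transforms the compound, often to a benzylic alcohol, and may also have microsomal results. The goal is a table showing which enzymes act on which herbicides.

The usual approach is to search for the crop's metabolite and score its absence as inactivity, but this can discard working enzymes. During a long incubation, a benzylic alcohol can pass through the aldehyde to the carboxylic acid. Yeast aldehyde reductases offer no assurance against this, because the last step is effectively irreversible and steadily removes both intermediates.

1. **Establish the starting mass.** Allow for ester hydrolysis before calculating products.
2. **List the oxidation products.** Wherever a primary alcohol could form, search at +15.995, +13.979 and +29.974 Da for alcohol, aldehyde and acid. Phenols and secondary alcohols do not reach an acid this way.
3. **Choose the leading candidate.** For CYP81s given pinoxaden for a day, expect the acid at [M+H]+ 347.160, even from enzymes that look inactive in microsomes. For other substrates, consider both alcohol and acid.
4. **Inspect small peaks in the medium.** Pinoxaden acid signals may be severalfold to hundreds of times weaker than those of an easy substrate's product. Require an excess over empty vector, with confirmation by fragments or a standard.
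5. **Check enzyme function.** Tralkoxydim or chlorotoluron suits CYP81s, although success does not exclude a false negative with another compound.
6. **Repeat negatives in the other assay.** Microsomes can miss pinoxaden turnover, while cultures can miss nicosulfuron hydroxylation. Enter an enzyme as inactive only after trying both. If they conflict, equalize doses and measure uptake.
7. **Examine the route.** Evidence for acid predominance is limited, and the enzymes responsible are unidentified. Look for alcohol at 1, 3 and 6 hours, and test whether control yeast oxidizes supplied alcohol.

Count P450-dependent acid as evidence for the first hydroxylation, without assuming that it dominates in the crop. Culture peak areas establish turnover, but specific activities require microsomes of known P450 content.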